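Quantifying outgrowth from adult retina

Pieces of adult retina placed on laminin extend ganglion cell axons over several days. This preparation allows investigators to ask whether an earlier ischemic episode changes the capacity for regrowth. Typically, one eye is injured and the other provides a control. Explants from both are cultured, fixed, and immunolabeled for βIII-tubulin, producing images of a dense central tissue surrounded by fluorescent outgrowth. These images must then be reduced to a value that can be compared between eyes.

A valid comparison requires a glial marker, because βIII-tubulin is not exclusive to axons in these cultures. Some migrating Müller cells and astrocytes also express it, and ischemia increases their numbers. Total labeled area can thus grow even when axon growth is unchanged.

Label explants of uniform size for βIII-tubulin, GFAP, and nuclei, and capture their whole circumference. Define an axon as a thin, continuous fiber positive for tubulin and negative for GFAP. Without knowing the condition, count those that intersect a line 200 µm from the explant margin. Neither shape nor distance can replace the GFAP criterion. Where the labels overlap, separate the structures by confocal sectioning, since a blanket GFAP mask removes axons growing on glia.

Outgrowth is highly variable, so take the mean of about five to eight attached explants per retina before pairing eyes within animals. Express migration as GFAP-positive area outside the explant divided by explant area, and list double-labeled cells separately. Their presence does not show that glia have become neurons. Tubulin area remains acceptable when co-staining shows negligible glial signal in every group.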